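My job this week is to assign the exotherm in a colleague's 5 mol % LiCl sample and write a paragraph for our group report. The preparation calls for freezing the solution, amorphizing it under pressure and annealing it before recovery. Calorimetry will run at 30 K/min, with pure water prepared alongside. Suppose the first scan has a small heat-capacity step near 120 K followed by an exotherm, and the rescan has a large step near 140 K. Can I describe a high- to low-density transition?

Two distinct amorphous forms reveal themselves through distinct glass transitions, so I need to read the first scan for the dense state and the rescan for the expanded one.

When would I distrust the exotherm? The troublesome case is hyperquenched 5.8 mol % LiCl. It gives off heat and shifts its halo much as water does, while apparently only relaxing. Even after pressure annealing it lacks a separate, lower transition, and its dense and expanded states share one large step near 140 K. My concentration is close to that, and my rescan would look similar.

But this sample is frozen and pressure-amorphized, and its first scan would have the 120 K step. That is the dense state's own transition. LiCl made and annealed this way keeps both that step and the polyamorphic exotherm to roughly 10 mol %. Above about 0.5 mol %, its rescan transition sits near 140 K and grows with salt content. A large rescan step is therefore just what I should expect.

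I can follow the normal routine.

1. I will record the annealing conditions. A suitable route is 175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, and a quench to 77 K.
2. I will mark the lower step and the exotherm on the first ambient-pressure scan. Since not every lab gets the same results, I will check the step against our water trace.
3. I will have the run stopped just beyond the exotherm, so that the sample does not crystallize.
4. After 30 minutes at 128 K, cooling and rescanning, I will mark the expanded state's transition.
5. I will report both transitions and the exotherm together with the preparation route.

Given those traces, my paragraph will assign the exotherm to the polyamorphic change from the high-density to the low-density form.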